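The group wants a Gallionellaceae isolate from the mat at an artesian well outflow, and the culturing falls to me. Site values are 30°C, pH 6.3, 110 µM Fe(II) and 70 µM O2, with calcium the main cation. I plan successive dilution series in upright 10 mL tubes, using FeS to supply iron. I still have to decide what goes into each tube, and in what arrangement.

I'll start by picturing day ten. By then the cells will have made a mineral much denser than water, in a column that differs from top to bottom. Growth that weighs an organism down can move it away from the very conditions that let it grow.

If I simply cover FeS with liquid, the oxides will fall onto a nearly oxygen-free surface, probably taking my cells along. Soft agarose would stop the fall, but its growth band has less than half this well's oxygen and a small fraction of its iron. Dilution tends to recover whatever is commonest, so a weak enrichment could cost me months purifying the wrong thing.

I'll let them fall, then, onto a shelf free of FeS. Each tube gets 2 mL of 0.5% agarose, and once that is firm, 0.7 mL of FeS in 1.3% agarose, set at 45° so that some base stays uncovered. The 4 mL overlay will copy the well's calcium and other major ions, and the headspace stays as air. Sterile tubes must show roughly the well's O2 and Fe(II) at the shelf. Then I'll inoculate 10^-4 to 10^-6 dilutions, pick the best by qPCR at fourteen days, and take its shelf deposit through three or four series to 10^-7.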